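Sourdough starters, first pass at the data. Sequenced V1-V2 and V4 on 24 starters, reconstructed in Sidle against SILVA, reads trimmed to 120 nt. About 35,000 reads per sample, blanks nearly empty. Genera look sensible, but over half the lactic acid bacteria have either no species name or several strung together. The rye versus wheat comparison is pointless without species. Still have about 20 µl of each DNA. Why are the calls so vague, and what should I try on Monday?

My best bet is SILVA's species labels, made worse by the short trim. SILVA doesn't curate species names, and 120 nt discards much of V1-V2, which separates lactobacilli better than V4. Some relatives also have virtually identical 16S. Depth and blanks are fine, so Monday starts at the computer.

1. I'll BLAST the top 20 lactic acid bacterial V1-V2 ASVs against NCBI type strains, at 120 nt and at full read length. A clear winner at 120 nt implicates the database or the reconstruction, one only at full length implicates trimming, and persistent ties mean the region can't separate them.

2. If it's the database, I'll rebuild the Sidle reference from type-strain sequences, checking that old Lactobacillus names and their 2020 replacements aren't counted separately.

3. If it's length, I'll rerun at 200 nt or more, reads permitting, with the regional databases rebuilt to match. Classifying merged V1-V2 pairs alone is a simpler alternative.

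4. If some taxa stay vague, I'll compare the joint run with each region alone, using the same settings. Sidle fits read counts, so uneven amplification between regions can pull in extra references. I'll check any narrower call against the other region's reads.

5. I'll report true ties, such as Lactiplantibacillus plantarum and pentosus, as species groups, which may be enough for rye versus wheat.

The DNA stays frozen until then. If important ties remain, I'll use species-specific qPCR for a few targets, at 1 to 2 µl per reaction, or shotgun sequencing for many, allowing for cereal reads. Full-length 16S would still struggle with the plantarum group.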